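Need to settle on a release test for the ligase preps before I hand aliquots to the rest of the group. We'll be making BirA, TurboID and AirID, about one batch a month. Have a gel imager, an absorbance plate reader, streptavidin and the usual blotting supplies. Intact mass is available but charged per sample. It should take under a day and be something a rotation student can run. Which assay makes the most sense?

I'd use a streptavidin gel shift with a purified AviTag fusion, such as AviTag-MBP. It suits BirA and AirID, takes about four hours and gives a number from a Coomassie gel. Active TurboID may not label AviTag, so try a known good lot before relying on the shift for it.

1. Mix 10 µM substrate, 0.2 µM ligase, 50 µM biotin, 2 mM ATP and 5 mM magnesium chloride in low-salt buffer at pH 8. Include a no-enzyme control and a reference lot.
2. Incubate at 30 °C, stopping samples with excess EDTA at 5, 15 and 60 min.
3. Remove free biotin with a spin desalting column, since it would block the streptavidin.
4. Heat in SDS sample buffer, cool, then add about two streptavidin tetramers per substrate molecule. Leave for 5 min and run without reheating.
5. Measure loss of the unshifted band against a lane without streptavidin.

Adjust each enzyme's concentration once so that the middle time point gives about half conversion, because a completed reaction hides weak lots. A reasonable starting pass mark is a rate within twofold of that enzyme's reference.

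The shift doesn't measure promiscuous labelling, so where that matters for TurboID or AirID, add a streptavidin blot of BSA labelled with and without ATP. Make this TurboID's release test if it doesn't shift the substrate. Score the BSA band against the reference lot, and don't fail AirID for lacking a band of its own, since the active unfused enzyme normally shows none. Save intact mass for new constructs or puzzling failures.

Freeze one large substrate batch in single-use aliquots, checking first that E. coli hasn't already biotinylated much of it.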